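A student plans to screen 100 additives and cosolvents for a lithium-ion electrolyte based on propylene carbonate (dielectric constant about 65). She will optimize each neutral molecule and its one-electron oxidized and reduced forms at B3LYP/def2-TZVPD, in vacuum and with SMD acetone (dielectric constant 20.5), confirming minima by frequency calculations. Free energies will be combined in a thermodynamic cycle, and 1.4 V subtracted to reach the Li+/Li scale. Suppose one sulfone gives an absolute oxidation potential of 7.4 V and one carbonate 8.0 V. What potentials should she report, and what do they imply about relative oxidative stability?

Picture the molecule just after it loses an electron. Within picoseconds its bonds relax and the surrounding solvent reorients, which is the state her optimized cation represents. Would it feel much difference between acetone and propylene carbonate? Continuum stabilization scales roughly as 1 − 1/ε, which is 0.951 for acetone and 0.985 for propylene carbonate. For a rough solvation energy of 2 to 2.5 eV, the more polar liquid lowers the potential by less than 0.1 V. Both molecules shift in the same direction, so the effect on their 0.6 V gap is smaller still.

In a real electrolyte, the radical cation then meets anions, neighboring solvent and the electrode. It may transfer a proton or fragment long before a voltammogram registers it. Such coupled reactions can lower the observed onset by several tenths of a volt or more, and unequally for different molecules. That limits predictions of cell operating voltage, but does not invalidate a screen of intrinsic one-electron oxidation. Her frequency calculations establish that each cation is a minimum, and a glance at its geometry will show whether it remained intact.

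She should report 6.0 V for the sulfone and 6.6 V for the carbonate versus Li+/Li, labeled as calculated adiabatic potentials in SMD acetone. This carbonate is intrinsically harder to oxidize than this sulfone by about 0.6 V. Functional errors of roughly a few tenths of a volt affect the values, but the ordering is likely to hold, and acetone is an adequate stand-in.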